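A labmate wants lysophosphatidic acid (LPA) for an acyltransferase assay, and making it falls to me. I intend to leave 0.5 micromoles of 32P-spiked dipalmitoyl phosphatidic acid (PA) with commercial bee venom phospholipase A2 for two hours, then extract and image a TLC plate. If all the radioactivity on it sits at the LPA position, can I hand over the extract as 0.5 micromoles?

First I must stain for monoglyceride, comparing an unlabelled digest with an enzyme-free twin. Fluorescent ether-linked PA can yield something migrating there, and if mine does too, 32P won't tell me. I'll use primuline after developing in 60:40:1 hexane/diethyl ether/acetic acid, with a standard at our tolerance limit showing clear of the origin.

The amount I quote must come from assaying phosphate in isolated LPA, since exhausted PA doesn't prove full recovery. Two clean lanes mean I measure and deliver. Monoglyceride in both means I inspect my PA and technique. Monoglyceride only after digestion means I purify before measuring.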